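## A cullin can assemble normally and still fail

A cullin missense variant can retain normal adaptor binding, Rbx1 binding and neddylation yet fail to lower its substrate. The conservative CUL3 substitution E358Q does this with the substrate EWS–FLI1. The adaptor SPOP also binds less EWS–FLI1 with this variant than with wild-type CUL3, although the mutation is in the scaffold. The three standard checks mislead because they measure neither substrate capture nor degradation.

Weaker capture is a possible cause of the failure, but the limiting defect could instead be poor ubiquitin transfer.

## Measure the substrate as well as the complex

Before calling a variant neutral, compare substrate abundance and adaptor–substrate binding with variant and wild-type cullin. Give abundance more weight, because it reflects failure of either capture or transfer. Compare binding at equal substrate input, because undegraded substrate can mask weak binding. Normal binding alone does not clear a variant.

## Reading the substrate blot

For an uncharacterized variant, express variant and wild-type cullin at several matched, nonsaturating levels alongside empty vector, without proteasome inhibitor. Wild type must clearly lower the substrate, or the test is uninformative and needs adjusting. If the variant reproducibly lowers it less, do not call it neutral, and confirm slower turnover by measuring half-life. If it matches wild type across doses, treat it as functional for that substrate under those conditions. This comparison detects a defect without identifying its cause.

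## Cells that carry the variant

Where a line naturally carries the variant, deplete the cullin and adaptor separately. Include wild-type lines and verify each depletion. Substrate that rises only in wild-type lines suggests an impaired pathway, although unrelated lines cannot show that the variant is responsible. A rise in both does not clear the variant, because partial activity or a wild-type allele could explain it. This supporting test is worthwhile but has not been compared with alternatives.

## When assembly checks are enough

The effect is established for CUL3 E358Q expressed in cultured cells, with SPOP and EWS–FLI1. Other variants, adaptors and substrates cannot be assumed either affected or spared.

The standard checks suffice when you only need to know whether the complex assembles and is neddylated, or when they already reveal a clear defect. A variant known to degrade your substrate normally at native levels, with no wild-type copy present, is neutral for that substrate. Otherwise, measure substrate abundance and adaptor–substrate binding before making the call.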